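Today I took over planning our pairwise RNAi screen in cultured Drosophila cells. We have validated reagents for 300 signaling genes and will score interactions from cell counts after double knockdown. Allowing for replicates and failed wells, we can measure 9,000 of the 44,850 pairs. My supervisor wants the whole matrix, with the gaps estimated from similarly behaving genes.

How will I know which genes behave similarly? I need partners tested with both, and under random scattering that overlap falls with coverage squared: 300 × 0.2² is just 12. Since well over half will go untested, I'll pick 30 genes randomly and pair each with every other gene. Those 8,535 pairs give about 30 common partners and leave 465 random outside pairs solely for validation. Support for such panels is inconsistent, and fly cells may differ, so I'll rehearse both layouts on dense RNAi data first.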